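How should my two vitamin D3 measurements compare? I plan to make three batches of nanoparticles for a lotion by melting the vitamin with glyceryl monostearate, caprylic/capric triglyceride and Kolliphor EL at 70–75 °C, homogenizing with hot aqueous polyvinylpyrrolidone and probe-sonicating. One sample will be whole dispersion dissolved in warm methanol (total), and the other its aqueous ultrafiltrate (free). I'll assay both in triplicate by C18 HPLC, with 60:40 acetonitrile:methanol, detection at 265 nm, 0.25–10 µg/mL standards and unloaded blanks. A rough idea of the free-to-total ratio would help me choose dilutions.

Vitamin D3 is extremely lipophilic and practically insoluble in water, so it stays in the lipid particles, with some in Kolliphor micelles. A typical 10 kDa ultrafilter retains both, whereas warm methanol releases the vitamin from both.

Could processing losses or incomplete extraction distort the comparison? Brief heating at 70–75 °C converts a modest fraction to previtamin D3, and excess warm methanol should extract these lipids well. Even a 20% shortfall in the measured total would only turn a ratio of 0.5% into about 0.6%, which changes neither your dilutions nor your conclusion.

Expect free vitamin to be far below total, roughly 1% or less and quite possibly undetectable. Dilute the total sample to about 5 µg/mL from its nominal loading, for example 200-fold for 1 mg/mL. Inject the ultrafiltrate neat or diluted 1:1 with methanol. If it falls below your lowest standard, report an upper limit: under 0.25 µg/mL in neat filtrate against 1 mg/mL total means less than 0.025% free.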